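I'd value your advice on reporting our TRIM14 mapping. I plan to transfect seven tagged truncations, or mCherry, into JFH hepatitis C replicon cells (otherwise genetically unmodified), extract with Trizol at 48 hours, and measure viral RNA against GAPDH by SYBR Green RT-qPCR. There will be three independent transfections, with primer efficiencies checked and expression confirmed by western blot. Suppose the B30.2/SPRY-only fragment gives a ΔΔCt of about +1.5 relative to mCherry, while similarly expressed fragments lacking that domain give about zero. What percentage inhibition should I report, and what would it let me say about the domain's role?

Let's check what ΔΔCt assumes. It was built for cellular mRNAs, with consistent reverse transcription, near-doubling per cycle and a stable reference. Trizol recovers replicon RNA well, but HCV has no poly(A) tail, so we need random or gene-specific primers. Could GAPDH explain the shift? It would have to rise nearly threefold with this fragment alone, which is unlikely and would show in raw Cts at equal input.

We might also wonder whether the fragment works through the cells' own TRIM14. To change our reading, that partnership would have to supply most of the effect. But TRIM proteins dimerise mainly through the coiled coil, which the SPRY-only fragment lacks, and nothing here points to such dependence. We would need a knockout only to claim independence explicitly.

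So we calculate 2^(−1.5) ≈ 0.35 of control RNA remaining and report about 65% inhibition relative to mCherry at 48 hours, averaged over the culture, including untransfected cells. With similarly expressed fragments lacking the domain showing no inhibition, we can say that B30.2/SPRY is sufficient to reduce replicon RNA when expressed in these cells, and is required for that activity among the truncations tested.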